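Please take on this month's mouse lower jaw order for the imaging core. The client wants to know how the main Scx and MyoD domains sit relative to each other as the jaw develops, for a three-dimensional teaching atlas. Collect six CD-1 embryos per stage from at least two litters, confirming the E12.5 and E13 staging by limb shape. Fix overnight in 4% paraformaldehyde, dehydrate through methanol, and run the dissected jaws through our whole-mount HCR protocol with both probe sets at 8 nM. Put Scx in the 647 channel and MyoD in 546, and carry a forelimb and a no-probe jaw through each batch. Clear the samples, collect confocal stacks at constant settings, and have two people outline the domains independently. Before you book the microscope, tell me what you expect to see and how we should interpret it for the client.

I expect MyoD to mark the forming muscles, chiefly in the tongue and floor of the mouth, plus whatever chewing muscle the dissection retains. Scx should lie beside and between them, in the tongue's connective tissue and at future attachments near Meckel's cartilage and the developing mandible. The domains will probably be more diffuse at E12.5 and better defined by E13, although I am less sure how much will change in half a day.

Both transcripts should be present, and the probe concentration and channels seem reasonable, with the likely weaker Scx signal in the cleaner far-red channel. Blood could mimic MyoD in 546, but the no-probe jaw will show that pattern. Limb staging and two litters guard against developmental variation, while independent outlines will reveal uncertain borders. Methanol and clearing may shrink the tissue, but should preserve which domain lies next to which.

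The part I have least evidence for is the centre of the jaw. A good forelimb shows that the reagents work, but not that probes and light reach the middle of a thicker specimen. Poor access could make solid domains appear as shells in the atlas. I think this is unlikely in dissected, cleared tissue of this age, and the tongue offers a built-in test, because MyoD should extend through its muscular core. Signal fading steadily with depth would be evident in the stacks I am already collecting.

I will run the order as written and book the microscope, confirming deep tongue signal in the first stack before imaging the rest. For the client, we should present the reproducible domains as neighbouring territories of developing muscle and tendon or related connective tissue, with soft boundaries. Any overlap may be intermingled cells and should not be labelled as co-expression.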